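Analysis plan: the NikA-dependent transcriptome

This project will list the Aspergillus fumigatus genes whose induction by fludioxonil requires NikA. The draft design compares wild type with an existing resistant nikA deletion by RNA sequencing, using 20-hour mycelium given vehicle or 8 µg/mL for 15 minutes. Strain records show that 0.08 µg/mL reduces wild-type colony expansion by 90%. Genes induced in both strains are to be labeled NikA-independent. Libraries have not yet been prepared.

The proposed treatment is 100 times the wild-type IC90, or 90% inhibitory concentration, since 8/0.08 = 100. At that excess, fludioxonil can partly activate the SakA pathway without NikA. We should expect weaker but real induction in the resistant mutant, so the draft rule would mislabel genes that need the sensor at lower doses.

The design is amended as follows.

1. Both strains will receive vehicle, 0.08, 0.8 and 8 µg/mL. We expect little or no mutant induction at 0.08 and 0.8.
2. Before sequencing, phospho-SakA blots and qPCR will identify the lowest doses that clearly activate wild type. This is necessary because the hundredfold figure has narrow support and may shift with medium, age and timing.
3. Genes will be classified at those doses by testing the strain-by-treatment interaction. Baseline differences from untreated wild type will be reported separately.
4. Genes that respond in the mutant only at 8 µg/mL, but in wild type at lower doses, will be labeled NikA-dependent with high-dose bypass.

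Every classification will state the IC90 multiples over which it holds.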